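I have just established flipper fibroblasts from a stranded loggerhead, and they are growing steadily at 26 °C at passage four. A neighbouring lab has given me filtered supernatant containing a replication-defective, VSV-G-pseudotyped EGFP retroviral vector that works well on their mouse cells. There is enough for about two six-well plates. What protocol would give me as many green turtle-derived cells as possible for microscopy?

Give the cells their night with the vector at 37 °C. Leaving them at 26 °C seems kinder, but delivery is poor there, and loggerhead fibroblasts tolerate brief warming.

Under biosafety level 2 conditions, start with wells at about 40% confluence. Give each 1 mL of supernatant and 1 mL of complete medium, with polybrene at 4–8 µg/mL. Put the plate in a humidified 37 °C incubator with 5% CO₂ for 16 hours, although anything from 12 to 20 is suitable. Next morning, change to 2 mL of fresh medium and move it back to 26 °C to stay. Because these cells divide slowly, count fluorescent cells around day three and again between days five and seven.

You might label about a third, but that estimate has little replication behind it. You can check the benefit by keeping matched wells at 26 °C, and check for damage by warming vector-free wells with and without polybrene. Should the heat trouble your culture, try fewer hours or 30 °C.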